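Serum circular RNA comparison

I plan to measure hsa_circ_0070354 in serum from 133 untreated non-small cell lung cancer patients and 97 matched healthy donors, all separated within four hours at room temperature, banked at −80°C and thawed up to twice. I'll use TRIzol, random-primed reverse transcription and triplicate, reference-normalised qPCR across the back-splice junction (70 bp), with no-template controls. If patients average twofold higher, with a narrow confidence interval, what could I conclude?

The obvious reading is that this circular RNA is about twice as abundant, relative to your reference, in serum from untreated patients. With 230 people and a narrow interval, sampling noise is a poor explanation. The junction assay targets the circular form, and random priming suits a molecule with no poly(A) tail.

What could undo that is RNA loss during the wait at room temperature or during thawing. To create a false twofold difference, handling would have to shift the target-to-reference ratio by about one full PCR cycle, on average, in one group compared with the other. That requires both appreciable differential decay and systematically different treatment of patients and donors.

Neither looks likely here. Circular RNAs have no free ends for exonucleases to attack, and much of the RNA that survives in serum is sheltered in vesicles or protein complexes. A 70 bp amplicon also tolerates considerable fragmentation, since only the short stretch around the junction must remain intact. Normalisation removes losses shared by target and reference. The reference could decay somewhat faster than the circle, but both groups had the same four-hour limit, storage temperature and thaw limit. Variation within those modest limits would mainly add scatter, which is already reflected in your confidence interval.

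The straightforward reading therefore holds. Provided the no-template controls are clean, you could conclude that normalised serum hsa_circ_0070354 is about twofold higher on average in untreated non-small cell lung cancer patients than in matched healthy donors. That makes it a candidate biomarker, whose ability to classify individuals will depend on how much the two distributions overlap.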